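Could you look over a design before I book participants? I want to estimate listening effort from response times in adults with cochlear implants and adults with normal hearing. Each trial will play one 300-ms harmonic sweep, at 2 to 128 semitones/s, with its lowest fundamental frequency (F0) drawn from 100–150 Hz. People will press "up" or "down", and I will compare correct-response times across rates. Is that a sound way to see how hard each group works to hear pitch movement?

Change the response task first. Below about 8 semitones/s, both groups answer partly by overall pitch height, even though your randomisation makes height useless. Moving the base from 100 to 150 Hz helps rises and hurts falls by roughly 40 percentage points in adults. Implant users also often call steep falls "up". Your correct trials would therefore include height judgements that happened to be right, and omit many steep falls.

Use an odd-one-out trial. Play a reference and then two sweeps, one of them reversed, and ask which differs. Give all three the same F0 range and 300-ms duration, separated by 300-ms gaps. Draw the base from 100–150 Hz between trials, and vary each sweep's level by ±3 dB. This largely removes both biases, leaving a base effect of 5 points or less.

Implanted adults may retain some bias at the fastest rates, so plot their accuracy there by direction before interpreting latencies. Build the effort measure on the three-sweep task, timing every response from the same point in the trial.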